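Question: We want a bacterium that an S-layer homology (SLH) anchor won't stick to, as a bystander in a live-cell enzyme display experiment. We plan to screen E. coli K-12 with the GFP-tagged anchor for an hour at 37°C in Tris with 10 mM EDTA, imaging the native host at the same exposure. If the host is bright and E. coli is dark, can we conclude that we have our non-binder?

Best answer: Most people would ask whether your imaging is sensitive enough, but the bright host at the same exposure would show that you can see ordinary binding.

Consider instead that you would be testing an association under conditions that take structures apart. Weakly held components leave first, and afterwards look as though they never belonged. Ribosome researchers run into this when they separate the two subunits by removing magnesium: some real ribosomal proteins drop off too, and seem unassociated.

Your equivalent is the outer membrane, which sheds lipopolysaccharide in EDTA. The host's anchored wall polysaccharide stays put, so its brightness says nothing about that loss. You might approve a bystander that captures your enzyme once its surface is intact.

It is tempting to trust the negative because E. coli lacks the classic SLH ligands. However, at least one SLH domain labels untreated E. coli and fails to label it in EDTA. The ligand is probably in the disrupted layer, though it hasn't been identified.

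Run every candidate both with and without 10 mM EDTA, using washed exponential-phase cells and about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. Wash twice and score intact cells. If untreated cells light up while GFP alone and a validated binding-site mutant do not, choose another bystander. Accept a strain only when it stays dark in both conditions.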